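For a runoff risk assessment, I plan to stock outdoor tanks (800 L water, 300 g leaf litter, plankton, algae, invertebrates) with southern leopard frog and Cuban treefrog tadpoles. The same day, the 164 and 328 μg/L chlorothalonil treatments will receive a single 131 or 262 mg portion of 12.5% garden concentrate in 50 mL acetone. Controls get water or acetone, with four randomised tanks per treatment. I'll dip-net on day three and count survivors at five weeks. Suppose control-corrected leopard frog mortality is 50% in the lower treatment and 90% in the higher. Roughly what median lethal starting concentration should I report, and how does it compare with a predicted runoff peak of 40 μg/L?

Let's start with what the count responds to, which is any tadpole missing at five weeks. Predation, starvation and uncollected metamorphs can all look like poisoning. If the product did nothing, though, treated tanks should resemble the acetone controls, so corrected losses of 50% and 90% give us a real treatment effect. The count cannot tell us what concentration caused it.

So we work out the dose. Dividing 131 mg by 800 L gives 164 µg/L, but that is the concentration of garden product, of which only 12.5% is chlorothalonil. We are actually adding about 16.4 and 32.8 mg of active ingredient, giving 20.5 and 41 µg/L. The treatment labels are eightfold too high.

Could incomplete dissolution or sticking to litter and walls shift things further? Both concentrations are well below the water solubility, roughly 0.8 mg/L, so mixing should deliver them reasonably well. Later sorption is part of the fate of a pulse and doesn't alter its starting dose. Any delivery loss would make the true lethal concentration lower still, and a water sample soon after mixing would measure it.

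We also have the other 87.5% of the product, which the acetone control doesn't cover. At under 0.3 mg/L, much of it probably water, it is unlikely to dominate, although we should describe the result as applying to this formulation.

With 50% mortality in the lower treatment, we should report a five-week median lethal starting concentration of roughly 20 µg/L nominal chlorothalonil, approximate because we have only two doses. The predicted 40 µg/L peak is about twice that and essentially matches the treatment that killed 90%. Reporting 164 µg/L would wrongly suggest that runoff sits fourfold below the median lethal level. To reach the intended concentrations we would need about 1.05 and 2.10 g of concentrate, but given these results, a series around 5 to 40 µg/L would be more informative.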